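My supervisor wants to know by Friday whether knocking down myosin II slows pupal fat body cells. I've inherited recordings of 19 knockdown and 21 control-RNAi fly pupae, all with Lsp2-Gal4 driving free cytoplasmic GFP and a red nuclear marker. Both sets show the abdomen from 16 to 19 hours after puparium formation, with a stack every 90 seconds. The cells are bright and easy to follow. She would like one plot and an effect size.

Could the control cells already be held back by their label? That is a real risk when GFP is fused to an actin-binding domain. Utrophin-GFP slows this cell type, probably by stabilizing the cortex, and GMA-GFP disturbs movement without any telltale change in the pictures. It's the reason to pick LifeAct-GFP, and verify it, for live actin work with this driver.

Here the GFP is unfused and simply fills the cytoplasm. Neither label binds filaments, so the existing control is the right baseline and I can get on with the numbers.

I'll let the software link red nuclei in the projected stacks, check its links by eye, and accept tracks covering at least 90 minutes. Distance along the track divided by time gives cell speed. The plot gets one dot per pupa, showing the mean of its cells. For the effect size, I'll take knockdown over control, subtract one, and bootstrap the animals for an interval. Stage, region and sampling already match, so I can report that as the effect of the knockdown.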